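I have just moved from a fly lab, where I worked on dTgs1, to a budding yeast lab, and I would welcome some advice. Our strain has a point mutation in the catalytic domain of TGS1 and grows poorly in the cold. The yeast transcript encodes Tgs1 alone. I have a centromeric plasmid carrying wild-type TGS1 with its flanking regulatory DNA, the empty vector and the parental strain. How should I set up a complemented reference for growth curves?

Standard complementation with your TGS1 plasmid is appropriate. In flies, dTgs1 shares a message with Moi, so a mutation assigned to one product can also deplete the other, and a healthy rescue may need both. Your yeast message has only one product, which leaves no partner to restore.

Transform both the mutant and its parent with either the TGS1 plasmid or the empty vector, giving four strains. Pick several independent transformants of each, and keep them all in the same selective medium so that the cultures retain the plasmids.

Start the cultures at equal density, and record growth at your usual temperature and at the cold temperature that reveals the defect. Calculate doubling times from the exponential part of each curve.

The mutant with empty vector should remain cold-sensitive. The parent with extra TGS1 will show whether added dosage affects growth. If the complemented mutant grows like the parent with empty vector at both temperatures, you have validated the construct for this assay and can adopt that strain as your reference.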